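A label that can persist apart from its source will report that source where it is absent.

Antibody secretion, for example, can be measured by seating single cells in tiny open cups that capture their output. While the cups are being loaded in a shared liquid, antibody drifts between them, and cells that secrete none acquire a signal.

Similarly, a fluorescent protein used to mark gene activity in roots can pass from the cells that make it into their neighbours. The active zone then looks too wide. In both cases the molecule is correctly detected, and the error lies in what its presence is taken to mean.

Consider a worked case.

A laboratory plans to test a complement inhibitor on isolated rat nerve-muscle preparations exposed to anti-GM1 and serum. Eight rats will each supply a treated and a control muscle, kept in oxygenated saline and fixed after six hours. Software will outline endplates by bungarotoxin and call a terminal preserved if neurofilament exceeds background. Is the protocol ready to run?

It too equates finding a molecule with finding its source, and so risks crediting sources that no longer exist. Neurofilament corresponds to the stray antibody or reporter, and the intact terminal to the producing cell. In mice, six hours after anti-GM1 and complement, neurofilament can fragment without disappearing. If rat terminals behave alike, damaged controls will pass as preserved and protection will be underestimated. Because these fragments stay in place, there is no traffic to intercept.

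The protocol therefore needs a pilot comparing injured and uninjured rat muscle at six hours. If injury clears the stain, the software will serve. If pieces remain, select at least 100 endplates per muscle by bungarotoxin and classify their terminals blind as normal, fragmented or absent. The primary outcome should then be the percentage with continuous branches, with every fragmented terminal counted as injured.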